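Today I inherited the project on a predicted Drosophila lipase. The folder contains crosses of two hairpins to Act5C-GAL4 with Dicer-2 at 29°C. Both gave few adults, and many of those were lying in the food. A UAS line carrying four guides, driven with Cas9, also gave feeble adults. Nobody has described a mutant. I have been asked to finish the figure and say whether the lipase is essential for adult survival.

The match between RNAi and CRISPR is less reassuring than it looks. Their off-targets differ, but there are so many ways to make a fly feeble that two separate artifacts could end alike. My answer has to come from a germline null.

First, I will run the hairpins at 25°C, at 29°C, and at 29°C with Dicer-2, beside hairpins against dispensable genes. Sickness confined to the harshest condition, or shared across targets, deserves little trust.

The mutant crosses matter most, so I will start them now too. I can cross the guide line to nos-GAL4 with UAS-Cas9, and a few dozen founders may give several deletions. I need two independent, sequenced alleles that remove essential coding sequence and shift the frame. I will also check whether the lipase sits inside another gene that cutting could disturb.

Next, I will score trans-heterozygotes at 29°C. I must invert the vials before eclosion, or adults lost in the food will pass for developmental deaths. Genotype counts get compared with Mendelian expectations and control crosses.

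If the nulls are feeble, I can claim a requirement, preferably with rescue. If they are healthy, I will repeat the knockdown in null and wild-type backgrounds. With K for mobile knockdown adults and S for their non-knockdown siblings, the odds ratio is (K/S in nulls) divided by (K/S in wild type). Its 95% interval is exp(ln OR ± 1.96 × SE), where SE is the square root of the summed reciprocals of the four counts.

A ratio clearly above one indicates protection, as compensation predicts. Continued loss of knockdown flies among nulls indicates an artifact. Each hairpin and the guide line need separate verdicts, and even healthy nulls might have subtle defects.

For now, my legend will say that the reagents impaired survival and that a requirement remains unconfirmed.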